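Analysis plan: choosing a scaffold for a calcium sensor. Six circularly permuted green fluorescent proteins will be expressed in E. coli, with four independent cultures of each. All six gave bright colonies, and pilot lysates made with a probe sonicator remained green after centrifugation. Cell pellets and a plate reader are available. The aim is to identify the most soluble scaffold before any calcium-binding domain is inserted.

Aggregated fluorescent protein can still shine, and sonication can disperse it so that it no longer pellets. The green pilot supernatants therefore leave solubility undetermined.

The primary outcome will be extraction efficiency without sonication. Identically grown and stored pellets will be rocked in B-PER, at 4 mL per gram of wet cells, for 15 minutes at room temperature. After sampling the total lysate, we will centrifuge above 20,000 × g for 10 minutes and resuspend each pellet in B-PER to the supernatant's volume. Scaffolds will be ranked by S/(S + P), where S and P are supernatant and pellet fluorescence, read in the linear range and corrected against an empty vector. Their sum should approximate the total. Differences within replicate variation will count as ties, and SDS-PAGE will reveal nonfluorescent protein.

Poor extraction of an mEGFP control will trigger a freeze-thaw cycle for all samples.

Because support for this approach is informal and varies between laboratories, we will lyse a subset both ways. A scaffold that extracts well only when sonicated, while mEGFP extracts fully either way, will be flagged for aggregation.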